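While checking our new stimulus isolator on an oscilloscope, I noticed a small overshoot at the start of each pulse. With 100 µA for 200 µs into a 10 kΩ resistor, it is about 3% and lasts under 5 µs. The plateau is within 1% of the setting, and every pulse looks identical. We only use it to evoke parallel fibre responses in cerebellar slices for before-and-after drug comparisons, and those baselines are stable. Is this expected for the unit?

Yes, a small, brief overshoot like that is normal for a constant-current isolator, and yours is fine to use. It usually reflects the output stage settling after a fast edge, sometimes with a contribution from the leads or scope probe.

At most, the overshoot adds 3 µA for 5 µs, which is 15 pC on a 20 nC pulse, or less than 0.1% of the charge. That is far too little to make a practical difference to parallel fibre recruitment. It is also identical before and after the drug, so it cannot bias your comparison. The things that matter are an accurate plateau, reproducible pulses and stable baselines, and you have all three.

Save the scope trace with the settings and load as a reference for future checks, and carry on with your experiments.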